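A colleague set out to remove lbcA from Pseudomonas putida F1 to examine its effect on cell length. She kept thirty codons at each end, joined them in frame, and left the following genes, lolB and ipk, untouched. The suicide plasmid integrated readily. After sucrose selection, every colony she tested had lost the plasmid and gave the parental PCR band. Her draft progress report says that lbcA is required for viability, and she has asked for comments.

The conclusion is premature, because the same outcome would follow if her allele deprived the cell of LolB or Ipk, both of which are essential. Keeping terminal codons protects translational coupling, but the missing interior may hold a promoter or stabilize the transcript. Further screening cannot identify the cause. Finding no mutants among n independent segregants only caps their frequency near 3/n, with 95% confidence.

She should reuse her arms around the aacC1 gentamicin cassette, transcribed in the same direction as the operon. It needs its own promoter and no terminator, and lolB must keep its ribosome-binding site and start codon. She should resolve integrants on sucrose with gentamicin, verify that neither vector nor intact lbcA remains, and leave the cassette in.

This would have been the better first design, given how the locus behaves in P. aeruginosa. That precedent is only qualitative, the promoter explanation is untested, and F1 may differ. She should therefore measure lolB and ipk transcripts against the parent, and attribute a length change to lbcA only if that gene alone, supplied in trans, corrects it.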